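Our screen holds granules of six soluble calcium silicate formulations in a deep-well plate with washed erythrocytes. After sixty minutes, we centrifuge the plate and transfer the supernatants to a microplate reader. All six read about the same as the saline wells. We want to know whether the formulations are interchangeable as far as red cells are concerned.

Run a second plate for 24 hours, with its own controls. Released hemoglobin accumulates as dissolving granules change the medium, so equal early totals cannot establish equal later totals.

At time t, blank-corrected absorbance is S(t) = N(t) + f(t)[P(t) − N(t)], where N is the saline control, P is the water-lysed control, and f is the fraction lysed by the material. Rearranging gives percent hemolysis = 100 × [S(t) − N(t)]/[P(t) − N(t)]. Cells age, so every term must share t.

Report both plates and compare formulations on the second. Evidence is sparse, and that plate tests whether yours diverge.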